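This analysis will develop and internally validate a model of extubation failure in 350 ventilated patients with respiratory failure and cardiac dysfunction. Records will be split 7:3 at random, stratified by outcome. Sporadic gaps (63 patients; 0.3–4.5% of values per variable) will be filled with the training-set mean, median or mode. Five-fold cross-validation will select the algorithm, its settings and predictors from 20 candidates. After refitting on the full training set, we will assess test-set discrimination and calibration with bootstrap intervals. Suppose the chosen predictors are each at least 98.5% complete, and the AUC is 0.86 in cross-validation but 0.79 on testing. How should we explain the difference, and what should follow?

My first thought is the imputation, since a single typical value shrinks variance and ignores correlations. It suits data with sparse, largely uninformative gaps, and intensive care records can violate that when missingness tracks severity. Here, though, each chosen predictor lacks at most five values, perhaps one or two in the test set. With the same filling rule on both sides, I can't see that plausibly costing 0.07 of AUC.

Split-sample validation relies on something this cohort does lack, which is plentiful events. If roughly 20 to 30 of the 105 test patients fail extubation, the 95% interval around 0.79 is roughly ±0.10, enough to cover the gap. Meanwhile, 0.86 is the winning score among algorithms, settings and predictors compared on just 245 patients, so it includes some luck.

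I would explain the difference as selection optimism plus sampling variation, which this one split cannot separate. I would report 0.79 with its interval and calibration as the held-out estimate, without retuning against the test set. Next I would repeat the whole pipeline, including selection, within nested cross-validation or a bootstrap on all 350 patients for a steadier estimate, then validate the frozen model externally before clinical use.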